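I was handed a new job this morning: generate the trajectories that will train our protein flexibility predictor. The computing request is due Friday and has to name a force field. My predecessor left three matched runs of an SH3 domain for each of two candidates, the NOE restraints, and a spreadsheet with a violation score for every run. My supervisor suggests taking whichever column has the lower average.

The predictor will inherit this choice, and those columns penalize runs for visiting different conformations that the experiment averages together. I'll concatenate each triplicate, calculate [mean(r^−p)]^(−1/p) per restraint with p = 3 and then 6, and only afterwards average the overshoots, zeros included. I'll also look for one residue dominating, and repair any confirmed misassignment for both candidates.

Even then, I only know about SH3, and another fold could reverse the order. Friday's request should cover a comparison first: dozens of proteins, structural metrics alongside NOEs, and a mixed model with protein random and force field fixed.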